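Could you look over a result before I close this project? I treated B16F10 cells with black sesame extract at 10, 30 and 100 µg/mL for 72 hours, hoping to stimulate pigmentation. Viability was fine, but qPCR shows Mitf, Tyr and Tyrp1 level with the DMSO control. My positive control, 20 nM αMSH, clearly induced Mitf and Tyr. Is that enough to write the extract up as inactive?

Retest the extract together with a dose of αMSH too low to do anything alone. In skin, keratinocytes supply αMSH and other signals. Your monoculture lacks that input, so an extract that amplifies it can look inactive. The positive control cannot exclude this because it brings its own signal.

First, titrate αMSH from 0.02 to 20 nM. Take the highest dose that leaves transcripts, tyrosinase activity and melanin at baseline, with 0.2 nM as your starting guess. Full stimulation could hide the effect.

Next, run vehicle, this priming dose, 20 nM αMSH, and your three extract doses with and without priming. Match the DMSO, add extract and hormone together in phenol red-free medium, and harvest at 72 hours.

Calculate 2^(−ΔΔCt) for primed extract against priming alone, and test the extract-by-αMSH interaction by two-way ANOVA on ΔCt. Confirm any dose-dependent rise with tyrosinase and melanin assays in primed cells.

The evidence for this approach is narrow, and your extract may stay negative. For now, write "no induction alone, potentiation untested".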